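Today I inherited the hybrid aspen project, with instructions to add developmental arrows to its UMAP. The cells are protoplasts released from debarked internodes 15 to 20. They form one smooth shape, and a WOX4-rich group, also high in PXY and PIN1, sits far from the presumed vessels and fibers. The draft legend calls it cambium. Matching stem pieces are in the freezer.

Ray parenchyma shares those markers with cambium, and it can outrank everything else once most initials have left with the bark. If my "cambium" is really rays, arrows leaving it would run that lineage backward. Its distance from vessels and fibers suits both readings, as would in situ signal near the cambium, since rays extend there.

So I need the endpoints first. I will laser-capture fibers from transverse cryosections, pitted vessels from tangential ones, and rays from tangential centers only, aiming for three replicates each. After sequencing, I will correlate every cluster with each reference across all genes. I will also count shared upregulated genes, using adjusted P below 0.05 and at least twofold enrichment. A label needs both measures behind it.

Then I can follow each endpoint's genes back into the remaining clusters, looking for separate ray and fusiform origins that the smooth shape could conceal. Labs have had mixed results here, so I will check the disputed group for the photosynthesis genes expected of rays. Without lineage tracing, my arrows remain hypotheses.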